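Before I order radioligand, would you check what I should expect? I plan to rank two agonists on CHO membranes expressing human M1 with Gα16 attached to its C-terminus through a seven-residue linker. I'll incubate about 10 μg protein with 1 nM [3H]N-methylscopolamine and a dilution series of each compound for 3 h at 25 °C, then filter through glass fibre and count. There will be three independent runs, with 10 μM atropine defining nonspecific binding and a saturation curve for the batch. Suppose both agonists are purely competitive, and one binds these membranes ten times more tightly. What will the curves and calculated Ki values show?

If I imagine getting the wrong answer despite clean controls, my first suspect is the fusion altering the binding pocket. But Gα16 is attached on the cytoplasmic side, away from that pocket, and your saturation curve measures radioligand affinity on these very membranes. Any change enters the Ki calculation for both agonists, so it cannot reverse their order.

Radioligand depletion is easier to overlook. At a rough 1 to 5 pmol of receptor per milligram, you would have 10 to 50 fmol per well, against 500 fmol of radioligand in 0.5 ml. That is tolerable, although a much smaller volume could bias absolute Ki values. I would keep bound counts below about a tenth of those added, including in the saturation experiment.

I also wonder whether G-protein coupling could create high- and low-affinity agonist states. That could flatten the curves, but hiding a tenfold separation would require quite different state distributions, and you have specified the difference on these membranes. Shallow curves would call for a two-site fit or reporting apparent Ki.

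I expect both agonists to displace binding down to the atropine level, with the tighter one's curve about one log unit to the left. Using Ki = IC50/(1 + [radioligand]/Kd), its Ki should be about tenfold lower. If Kd is roughly 0.2 nM, each IC50 will be about six times its Ki, so extend the dilutions high enough to finish the weaker curve. The plan should rank their binding affinities correctly.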